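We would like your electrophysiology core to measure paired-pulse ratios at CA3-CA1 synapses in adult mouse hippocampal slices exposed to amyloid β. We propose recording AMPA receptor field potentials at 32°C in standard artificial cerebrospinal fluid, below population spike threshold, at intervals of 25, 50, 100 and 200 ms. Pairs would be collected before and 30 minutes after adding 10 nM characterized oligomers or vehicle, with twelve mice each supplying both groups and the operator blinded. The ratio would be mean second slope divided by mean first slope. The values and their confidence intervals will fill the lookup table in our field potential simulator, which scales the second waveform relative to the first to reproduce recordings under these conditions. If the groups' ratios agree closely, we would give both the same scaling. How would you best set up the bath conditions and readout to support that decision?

The ratios will be used to reproduce field recordings made under these same conditions, and that determines what counts as an error. A paired-pulse ratio reflects presynaptic facilitation, but it can also be shaped by AMPA receptor desensitization and by inhibition recruited by the first stimulus, though results on desensitization's contribution differ between labs. Those contributions would complicate a claim that amyloid β leaves release probability unchanged. For the simulator, they belong in the number. Adding cyclothiazide or picrotoxin to remove them would yield a table for a different preparation.

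Could the measurement itself distort the scaling? Population spikes can contaminate slopes, particularly on the facilitated response, but stimulation is to stay below their threshold. Averaging individual sweep ratios would inflate the estimate whenever a first response happened to be small, which dividing the mean slopes avoids. At 25 ms the second response may begin on the tail of the first, but that tail is shallow compared with the new rising phase, so its effect on the initial slope should be small. Drift over thirty minutes is captured by the vehicle group.

Agreement between the groups could also arise because 10 nM oligomers do little in half an hour, or because they reduce both responses proportionally. Neither would make the table wrong. It describes only this exposure to characterized material, and a proportional reduction belongs in the size of the first waveform. Agreement through noisy data would be less informative, but baseline recordings and pairing within twelve mice should give useful precision, and the planned confidence intervals will show how much uncertainty remains.

The core should therefore use standard artificial cerebrospinal fluid at 32°C, with no added blockers, and measure initial slopes at the four intervals as proposed. There is good reason for confidence in this design, although it cannot be known beforehand whether the ratios will match. If they agree, with uncertainty small enough for the simulator's purposes, giving both groups the same scaling is justified.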